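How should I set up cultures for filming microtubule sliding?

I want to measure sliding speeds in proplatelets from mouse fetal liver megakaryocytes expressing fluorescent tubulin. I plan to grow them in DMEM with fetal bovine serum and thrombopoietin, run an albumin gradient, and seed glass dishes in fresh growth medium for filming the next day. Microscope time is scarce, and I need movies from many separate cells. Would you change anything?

Best answer: I would leave the serum out of the filming dishes. Every movie needs a cell that is extending proplatelets, and in some mouse fetal liver cultures, at least, more mature megakaryocytes do so within 24 hours once serum is gone. Seeding into ordinary growth medium could leave you spending your booking hunting for cells. The gain varies from lab to lab, so test it on an ordinary microscope first.

1. Mature the cells in DMEM with serum and 50 ng/mL thrombopoietin for 72 or 96 hours. Serum stays in for this whole stage.

2. Enrich the megakaryocytes on your gradient.

3. Divide the preparation, washing half into your growth medium and half into the same medium made without serum. Give both the same cell density and thrombopoietin. Changing over straight after the gradient works, though other timings might do as well.

4. After 24 hours, count the cells with proplatelets and all live megakaryocytes, and assess viability. You need the actual counts, because losing round cells pushes the percentage up without giving you anything more to film.

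5. Do this with three independent preparations. Look for a rise in both the number and the percentage of cells with proplatelets, with survival good enough for imaging.

Repeat the comparison whenever you open a new serum lot, since the advantage may not carry over. Also collect all the movies you intend to compare in one medium, and state it in your methods. The counts tell you how many cells are available to film, and say nothing about whether sliding speed is the same in both media.

If the serum-free half meets the conditions in step 5, seed your glass dishes that way and book the microscope for the following day. If it falls short, film in your growth medium.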